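A glass coverslip standing in Acinetobacter baumannii culture gathers a heavier film overnight and into the next day if the starter culture was never shaken. Matching the starting cell density doesn't remove the difference, probably because signals exchanged in still broth have already readied the bacteria. The general point is that the way a stock is raised becomes part of any experiment done with it.

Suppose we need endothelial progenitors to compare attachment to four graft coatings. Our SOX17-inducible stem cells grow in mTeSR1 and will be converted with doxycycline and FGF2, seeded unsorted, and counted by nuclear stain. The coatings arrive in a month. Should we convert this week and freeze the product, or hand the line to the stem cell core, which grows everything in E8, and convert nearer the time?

The two routes raise the stock differently, and a shared protocol may not cancel that. Maintenance culture stands where the bacterial starter does, although here the influence is the medium and its mechanism is unknown. Converting now would probably give 50–65% CD31+CD34+ cells. A nuclear stain counts the remainder too, so a coating could win by holding the wrong cells.

Take the second route. Prior growth in albumin-free E8 can give about 90% purity, on evidence from one line.

1. Allow about three passages in E8, keeping a comparison culture in mTeSR1.
2. Induce both with at least 500 ng/mL doxycycline for five days.
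3. Replate on day 2, adding 25 ng/mL FGF2 until harvest.
4. Co-stain for CD31 and CD34 on the same day, and confirm the E8 culture's purity before seeding the coatings.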